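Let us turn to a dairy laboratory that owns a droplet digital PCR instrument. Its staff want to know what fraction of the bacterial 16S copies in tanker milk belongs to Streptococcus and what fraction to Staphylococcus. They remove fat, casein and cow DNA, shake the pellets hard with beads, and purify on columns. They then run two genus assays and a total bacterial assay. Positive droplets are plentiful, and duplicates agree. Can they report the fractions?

They should wait, because the instrument counts only DNA that escaped from cells. These cocci can survive vigorous beating, so their fractions come out low while the total looks healthy. A sequencer would inherit the same bias, typically with lower Shannon diversity too.

The remedy is to weaken the walls beforehand. Suspend your pellet in 450 µL of PowerFood Solution MBL with 100 units of mutanolysin and a fixed lysozyme dose, reasonably 25 µg/mL final. Shake for half an hour at 37 °C. Add 10 µL of proteinase K at 12.5 mg/mL and shake for another half hour at 55 °C. That is long enough. Heat at 70 °C for ten minutes, then beat and purify.

How hard should you beat? More force may help Corynebacterium while shrinking the Gram-negative share. Take a known mixture of intact cells covering those groups and both cocci, digest it, and try gentle and hard settings. Keep whichever returns fractions nearest the truth.

Laboratories do not all see the same enzyme benefit, so confirm it on your own milk with digested and undigested replicates.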